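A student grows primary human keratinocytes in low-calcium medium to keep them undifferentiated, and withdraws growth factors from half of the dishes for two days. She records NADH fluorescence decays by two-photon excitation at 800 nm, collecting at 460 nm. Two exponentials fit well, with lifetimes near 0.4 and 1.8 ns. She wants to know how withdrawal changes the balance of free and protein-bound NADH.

A measured decay is the sum of the decays of everything that emits into the detector's band. Even in undifferentiated keratinocytes, that includes abundant keratin, with a lifetime of about 1.5 ns. With amplitudes F, B and K for free NADH, bound NADH and keratin, the signal is

I(t) = F exp(−t/τF) + B exp(−t/τB) + K exp(−t/τK).

Because τK lies within the range for bound NADH, two exponentials fit this well, giving a₁ ≈ F and a₂ ≈ B + K. Defining k = K/(B + K), we obtain

a₁/a₂ ≈ (1 − k)F/B.

The ratio therefore reads low, by an unknown amount. A third exponential is unlikely to recover K, and a mask cannot reliably exclude it, because keratin overlaps mitochondria. What the student can control is excitation, since keratin's share climbs steeply from about 780 nm. The procedure follows from this.

1. Above all, reacquire at 720–750 nm, collecting at 450–470 nm.
2. To select the wavelength, sweep from 725 to 810 nm on NADH, keratin, their mixture, the keratinocytes and keratin-free fibroblasts. A climb toward 1.5 ns in keratinocytes but not fibroblasts suggests keratin. Use one setting below that climb.
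3. Fit two exponentials convolved with the instrument response, and compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). This is more repeatable than the separate components, though it still contains K. Call a₁/a₂ an apparent ratio.
4. Immunoblot for keratin in both conditions, since a change in K would resemble a change in B.
5. If feasible, silence keratin 5 or 14 beside a non-targeting control. A shorter τm suggests that K persists at the chosen wavelength.

These controls cannot determine k, because silencing may also change metabolism, pH or viscosity. Support comes mostly from solutions and monolayers, so she should verify the behavior on her own microscope.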